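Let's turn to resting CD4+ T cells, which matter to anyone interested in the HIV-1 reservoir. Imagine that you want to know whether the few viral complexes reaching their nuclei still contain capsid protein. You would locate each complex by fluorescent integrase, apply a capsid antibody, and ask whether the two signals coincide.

Remember that protein can be present yet beyond an antibody's reach. In HeLa-derived cells, PF74 or methanol uncovers nuclear capsid. In SupT1 and activated CD4+ T cells, it takes both. Resting cells remain an open question, so begin with the combination and check it against each treatment alone and neither.

Once complexes are nuclear, give two hours of 15 micromolar PF74, fix, and follow with ten minutes of ice-cold methanol. Compare spot numbers with a DMSO control. And because the drug can move and open capsids, leave it out whenever you measure position, integrity or DNA exposure.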